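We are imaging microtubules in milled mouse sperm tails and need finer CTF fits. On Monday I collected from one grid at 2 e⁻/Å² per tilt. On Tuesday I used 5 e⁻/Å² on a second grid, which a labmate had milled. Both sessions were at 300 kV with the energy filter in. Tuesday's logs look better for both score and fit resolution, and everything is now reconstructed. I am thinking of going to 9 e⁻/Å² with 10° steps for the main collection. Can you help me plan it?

A quick reading would credit Tuesday's finer fits to the exposure, when your labmate may simply have milled thinner. For untilted lamella images at about 1–9 e⁻/Å², dose pushes up the confidence score and does little for the resolution reached. That depends more on local thickness, probably because signal from different depths arrives with different defocus and cancels the outer rings. You changed grid and dose together, so separate them first.

1. Pull out the view closest to perpendicular to the lamella from each series, taking pretilt into account. Tabulate its score and fitted resolution individually.
2. Measure the distance between the two milled surfaces in each tomogram.
3. Put thickness on the horizontal axis and fitted resolution on the vertical, with a colour for each day. I would expect one shared trend, with Tuesday towards the thin end.
4. Compare the days only where their thicknesses overlap. Higher scores with similar resolution there would mean that dose did not extend the fits. If nothing overlaps, record both doses on similar areas.
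5. Read your milling target from the trend, and put your effort into reaching it or finding areas that do. Roughly 180 nm is a fair initial maximum for averaging, although it guarantees no particular fit.
6. Check on the first new grid that the lamellae really are thinner and the fits really go further.

I would also drop the 10° steps. Across ±60° they give only 120/10 + 1 = 13 views, and such sparse sampling tends to harm patch tracking and the final average. Use 3°, which spreads 120–130 e⁻/Å² over 41 views at about 3 e⁻/Å² apiece.

The thickness relationship is an association drawn from one cell type, so trust your own plot for the size of the benefit. Whether dose extends the fits at high tilt remains unsettled.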